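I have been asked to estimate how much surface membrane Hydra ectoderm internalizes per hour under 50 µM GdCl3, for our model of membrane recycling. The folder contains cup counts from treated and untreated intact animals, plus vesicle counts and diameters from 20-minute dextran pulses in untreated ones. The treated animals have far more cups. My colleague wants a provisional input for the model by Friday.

I could multiply the control rate by the cup ratio, but membrane only enters when a cup closes. Stalled or abortive cups would inflate that estimate, and the recycling rate with it. Gadolinium at this dose raises cups without detectably raising filled macropinosomes over 20 minutes. I will therefore start from control vesicles per hour times mean vesicle surface area, with no multiplier. The uptake evidence is thin enough to allow a modest change, so I will mark this as provisional until I have counted and sized dextran-filled vesicles in treated and control animals pulsed side by side.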